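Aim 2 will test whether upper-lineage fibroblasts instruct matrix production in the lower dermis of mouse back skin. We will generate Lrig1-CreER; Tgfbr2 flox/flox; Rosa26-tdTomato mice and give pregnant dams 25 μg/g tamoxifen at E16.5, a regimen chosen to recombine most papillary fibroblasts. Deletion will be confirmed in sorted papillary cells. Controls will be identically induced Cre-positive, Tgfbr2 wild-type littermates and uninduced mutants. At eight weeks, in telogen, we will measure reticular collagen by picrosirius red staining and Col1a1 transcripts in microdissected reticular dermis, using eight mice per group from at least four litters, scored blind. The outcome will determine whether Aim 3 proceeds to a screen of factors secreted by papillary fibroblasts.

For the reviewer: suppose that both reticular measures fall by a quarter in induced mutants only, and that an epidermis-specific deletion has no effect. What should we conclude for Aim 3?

A fall confined to induced mutants would be hard to blame on tamoxifen or Cre, since the induced littermates share both, or on the floxed allele, which the uninduced mutants carry. Sampling in telogen removes the hair cycle as a likely explanation, and agreement between staining and transcripts argues against a staining artifact. Lrig1 is also expressed in the epidermis, but the negative epidermal deletion makes that an unlikely source. I would therefore accept that losing Tgfbr2, probably in fibroblasts, reduces reticular collagen.

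The difficulty is which fibroblasts lost it. The regimen was chosen to recombine most papillary cells, which says nothing about whether it spares the lower dermis. At E16.5 the two lineages are only just separating, and tamoxifen remains active for a day or more. Modest Lrig1 expression in a reticular precursor could permanently delete the receptor in all its descendants. Cells marked in the upper dermis might also contribute to deeper layers by eight weeks. Confirming deletion in sorted papillary cells would detect neither event.

This matters because TGF-β signaling directly promotes Col1a1 expression in the cell receiving it. If, for illustration, half the reticular fibroblasts lost the receptor and each halved its output, collagen production would fall by a quarter with no message from above. Every control would still behave as described, and both readouts would agree, because each averages over recombined and intact cells.

The reporter already in these mice can separate the explanations. Direct deletion predicts appreciable numbers of tdTomato-positive reticular fibroblasts, with the Col1a1 deficit concentrated in them. Instruction from above predicts little reticular recombination and reduced Col1a1 in cells that retain the receptor.

I cannot tell which is true, but I am confident that the stated result does not yet justify the screen. Aim 3 should wait until the applicants quantify and sort labeled and unlabeled reticular fibroblasts, measuring both Col1a1 and Tgfbr2 deletion, since the reporter and target need not recombine together. It should proceed if reticular deletion is rare and the deficit persists in intact cells.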